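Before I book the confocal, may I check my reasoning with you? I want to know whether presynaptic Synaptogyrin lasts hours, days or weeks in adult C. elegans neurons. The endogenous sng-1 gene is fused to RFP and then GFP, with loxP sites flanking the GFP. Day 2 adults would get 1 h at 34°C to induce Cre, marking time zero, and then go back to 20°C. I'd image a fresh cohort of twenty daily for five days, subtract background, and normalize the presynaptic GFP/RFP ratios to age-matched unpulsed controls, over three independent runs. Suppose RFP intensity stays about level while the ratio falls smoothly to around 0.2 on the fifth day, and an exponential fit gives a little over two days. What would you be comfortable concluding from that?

The first thing I'd consider is that your clock starts at the heat pulse, while green synthesis stops only after Cre acts and the old mRNA decays. That probably takes hours. Falling to 0.2 in five days represents about 2.3 halvings, so even a twelve-hour lag only moves the estimate from roughly 2.2 to 1.9 days. For a protein lasting hours to mimic your curve, synthesis would have to linger for days, which is unlikely with heat-induced excision.

Incomplete excision could also slow the apparent decline by leaving a green floor. However, reaching 0.2 without a plateau limits that contribution, and a floor of 0.1 would still give roughly 1.6 days. Meanwhile, level RFP and your age-matched controls argue against synapse loss or ageing explaining the fall.

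I'd be comfortable concluding that presynaptic Synaptogyrin lasts days, with an apparent half-life of about two days in these adults at 20°C. That describes replacement of the tagged protein at the synapse, including transport away as well as degradation, and the switching delay probably makes it a slight overestimate. Your reasoning holds, so go ahead and book the confocal.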